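A cardiac physiologist would naturally assume that driving cultured heart cells at one rate makes comparisons fairer. Yet electrical pacing can erase a genetic difference in how long each beat lasts, probably because the stimulus arrives before the cells' starting voltages have drifted apart.

A yeast biologist might similarly trust a fluorescent actin marker. In one kind of misshapen mutant, however, the marker itself partly restores shape, probably by changing actin turnover. Untreated cells are then already improved, and a supplement's benefit may be hidden. In both fields, something applied to every group changes the baseline.

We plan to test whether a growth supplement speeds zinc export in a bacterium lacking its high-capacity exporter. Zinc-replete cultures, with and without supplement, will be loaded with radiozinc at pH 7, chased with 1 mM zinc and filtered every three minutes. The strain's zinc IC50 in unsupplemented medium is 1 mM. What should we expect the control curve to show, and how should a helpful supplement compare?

The chase is the counterpart of the pacing and the marker, since even the controls receive it. At their IC50 they may take in more zinc than they can expel, becoming inhibited or diluting their internal tracer. Expect a control curve that may be artificially shallow. Unlike the two masking examples, this could also exaggerate a benefit, because a supplement that merely limits zinc entry might look like an export stimulant.

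The chase must be interpreted as a zinc dose. On limited evidence, 1 mM can give such a strain about 40% less tracer efflux than 0.1 mM. Determine the IC50 with supplement as well, and begin at a tenth of the lower value. Test several doses in both groups, measuring total cellular zinc by ICP-MS before and after. Judge the supplement only at doses where neither group shows soaring zinc content with slowed label loss.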